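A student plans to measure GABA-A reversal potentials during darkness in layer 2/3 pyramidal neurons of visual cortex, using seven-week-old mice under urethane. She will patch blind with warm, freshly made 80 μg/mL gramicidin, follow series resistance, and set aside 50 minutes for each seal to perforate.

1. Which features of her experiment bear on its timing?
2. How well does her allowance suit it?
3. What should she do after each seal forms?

1. She is using fresh, warm, concentrated gramicidin in living mouse cortex, where successful patches on these neurons approach 50 MΩ within 10 minutes.

2. It probably wastes 40 minutes per failure. Experience suggests that patches above 100 MΩ at 10 minutes remain unusable, although they may merely be lost or discarded before maturing.

3. She should start a timer and record once resistance is stable below 100 MΩ, allowing extra settling time if needed. If it still exceeds 100 MΩ at 10 minutes, she should begin again with another pipette.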